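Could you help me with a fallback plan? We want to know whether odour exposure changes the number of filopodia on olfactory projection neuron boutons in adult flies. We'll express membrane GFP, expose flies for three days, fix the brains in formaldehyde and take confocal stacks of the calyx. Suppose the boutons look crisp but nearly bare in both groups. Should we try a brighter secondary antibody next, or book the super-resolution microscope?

Both options improve detection, but your specimen is chemically treated before anything is detected, and you are counting its most delicate parts. A treatment can hold bulky structures in shape while slender ones disappear, probably because thin membrane is poorly stabilised. Better imaging cannot retrieve what has gone.

Your crisp boutons would therefore say little about their filopodia. If those were lost, both counts would be too low, and you might wrongly dismiss an effect of odour.

For projection neurons this is only a suspicion. It comes from the fly's s-LNv clock neurons, whose boutons carry many filopodia in life and lose them on fixation, although the arbor still looks intact. So try unfixed brains next. Dissect one at a time in saline and image native GFP, aiming to finish within about 15 minutes. Keep reporter, copy number and temperature matched, since membrane reporters and temperature may affect remodelling. Then fix, reimage the same terminals and divide the fixed count by the live count in each group. If retention is poor or unequal, collect all your counts live.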